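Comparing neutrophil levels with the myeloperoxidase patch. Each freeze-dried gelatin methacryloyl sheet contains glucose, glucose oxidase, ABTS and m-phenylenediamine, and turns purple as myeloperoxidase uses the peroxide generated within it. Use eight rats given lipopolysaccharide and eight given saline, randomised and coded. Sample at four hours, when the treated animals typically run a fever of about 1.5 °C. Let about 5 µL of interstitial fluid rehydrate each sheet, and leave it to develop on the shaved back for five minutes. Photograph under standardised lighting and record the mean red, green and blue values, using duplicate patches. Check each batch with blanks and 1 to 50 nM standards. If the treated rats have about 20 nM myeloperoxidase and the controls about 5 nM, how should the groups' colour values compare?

My first thought is that the rat's back also acts as an incubator, so fever could speed both enzymes. If rates roughly double per 10 °C, an extra 1.5 °C adds about 11%. The two effects do not simply multiply, because the slower step largely sets the pace. Skin may also warm less than the core, since its vessels constrict as fever rises. Mimicking a fourfold concentration difference would take something like 20 °C, so fever is a minor bias. A cool room would affect both groups, although standards developed on the bench could make both read high.

Next I consider the fluid, which does more than wet the sheet. It brings ascorbate and urate, which can reduce the ABTS radical and delay colour, and possibly traces of blood, whose haemoglobin has weak peroxidase activity. Both groups carry these antioxidants and undergo the same sampling, so I expect mostly a shared offset. Erasing the contrast would take substantially more quenching in treated rats or bleeding in controls, and I have little reason to expect either. Quenching could, however, make the controls look faint against buffer standards.

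Both expected concentrations lie within the calibration range, so the batch standards will show whether the colour is still changing between them at five minutes.

I therefore expect the lipopolysaccharide patches to be clearly darker purple, with lower mean colour values than the saline patches. Green should fall most, because a purple product absorbs mainly green light, with smaller falls in red and blue. The raw values will not differ fourfold, since camera response and colour development are nonlinear. I would convert them using standards developed near skin temperature and expect roughly 20 versus 5 nM, with fever contributing around a tenth at most.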